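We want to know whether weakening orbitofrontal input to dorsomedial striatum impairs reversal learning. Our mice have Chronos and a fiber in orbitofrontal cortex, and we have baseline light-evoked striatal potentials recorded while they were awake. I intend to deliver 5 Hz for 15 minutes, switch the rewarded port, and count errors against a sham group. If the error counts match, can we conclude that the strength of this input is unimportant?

You cannot, because you may never have weakened it. Slice protocols transfer to some awake preparations, but here 5 Hz, like theta-burst, tends to leave responses near control levels. Five minutes at 60 Hz is a better candidate for strong depression. Support is limited and findings vary among labs, so verify it before training anyone's mice.

Compare 5 Hz, 60 Hz, and time-matched test pulses alone. Probe with 15 ms flashes at 0.2 Hz for 30 minutes before and after. On responsive electrodes, take peak-to-peak amplitude over the 100 ms after each flash and convert it to percent of baseline in one-minute bins. Average within mice, subtract the controls' change, and calculate a confidence interval.

Proceed with a protocol only if it produces clear depression, and confirm that this lasts as long as your task. Measure running speed, because the slowing that follows 60 Hz could resemble a learning deficit. Even then, describe your manipulation as reducing the evoked response, since field recordings cannot distinguish weaker synapses from less excitable cortex.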